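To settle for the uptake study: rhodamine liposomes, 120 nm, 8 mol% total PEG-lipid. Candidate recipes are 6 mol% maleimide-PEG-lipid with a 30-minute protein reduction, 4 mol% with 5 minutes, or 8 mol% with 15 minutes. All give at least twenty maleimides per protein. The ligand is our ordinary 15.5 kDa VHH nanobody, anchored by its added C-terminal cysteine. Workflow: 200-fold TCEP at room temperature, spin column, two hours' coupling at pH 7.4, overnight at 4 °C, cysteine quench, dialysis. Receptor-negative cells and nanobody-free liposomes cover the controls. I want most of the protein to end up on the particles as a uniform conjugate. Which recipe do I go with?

The nanobody probably starts with some of its terminal cysteine tied up in dimers or capped by small thiols. Those disulfides are exposed, so a 200-fold excess of TCEP should open them within minutes. What else can it reach? An ordinary VHH also has a conserved internal disulfide. Burial slows its reduction, but longer exposure gives TCEP more opportunities as the fold transiently opens.

What would that over-reduced protein become? It would carry three thiols instead of one, and could attach through the wrong residue, attach at several points, or unfold and aggregate. Maleimide capture would prevent the internal bond from reforming. Such protein could even count towards a good coupling yield while spoiling uniformity, and neither receptor-negative cells nor bare liposomes would identify the problem. This risk grows at 15 and 30 minutes.

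Could five minutes leave some protein capped? It could, but that protein cannot couple through its cysteine, so the cost falls mainly on yield and should be modest with so much reductant. The spin column then removes most of the TCEP, limiting both further reduction and its consumption of maleimide.

Once mixed with liposomes, the free cysteine can either couple or reoxidise. Would more maleimide decide that competition? It would speed capture, but even the leanest recipe supplies at least twenty per protein. At pH 7.4, thiol addition is much faster than maleimide hydrolysis, and two hours followed by an overnight incubation should allow most reactive protein to attach. Higher densities also offer more opportunity for slow reactions with lysines on the tethered nanobody. Total PEG-lipid is fixed at 8 mol%, so they bring no extra steric protection.

Finally, cysteine caps the remaining maleimides and dialysis removes the excess quencher, but neither can repair a wrongly attached protein. Uniformity has to be secured upstream.

Go with 4 mol% maleimide-PEG-lipid and the 5-minute reduction.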